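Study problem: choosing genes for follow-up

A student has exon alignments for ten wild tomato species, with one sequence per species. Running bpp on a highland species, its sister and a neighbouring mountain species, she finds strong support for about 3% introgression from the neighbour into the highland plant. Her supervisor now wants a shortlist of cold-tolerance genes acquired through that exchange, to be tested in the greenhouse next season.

**What does the shortlist assume?** It assumes the exchange happened. With single sequences, decisive support for such weak introgression can depend on the species included and other gene flow modelled.

**What should she run first?** She should fit other triplets, about five species, and all ten, running the larger sets with and without major events elsewhere.

**When can she call genes introgressed?** She can nominate candidates only if support persists throughout, including with all ten. Conflict leaves the event, and their origin, unresolved. Evidence for this sensitivity is limited, so her own comparison matters.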